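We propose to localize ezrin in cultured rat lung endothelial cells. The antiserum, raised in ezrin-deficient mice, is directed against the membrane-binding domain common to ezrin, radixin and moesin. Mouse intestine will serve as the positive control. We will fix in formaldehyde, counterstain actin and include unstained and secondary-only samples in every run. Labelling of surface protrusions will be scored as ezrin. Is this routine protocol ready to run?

Autofluorescence and stray secondary binding are adequately covered by the blank samples. I am less comfortable that the target has close kin in the same structures, while its presence is vouched for by another tissue from another species. Family members can trade places as the dominant form from one cell type to the next. An antiserum that mostly reports its target in one may mostly report a relative in another, with no visible change in quality.

Intestine is rich in ezrin, so it should stain well whatever else the serum binds. Endothelial cells commonly contain much moesin, which also enters protrusions. If ezrin is sparse in your cultures, you could assign moesin's distribution to it. This is only a suspicion, as the evidence that such sera cross-react comes from blots of a different family, the GGA adaptors.

Still, a host lacking one protein can make antibodies to the paralogs it retains, so the proposal cannot rest on self-tolerance. Please add a validation stage. Blot the rat cultures beside intestine for all three proteins, with purified standards bracketing the signals so that amounts can be compared. Next, stain control cells and verified knockdowns of each protein at identical settings. Ezrin staining should fade with ezrin depletion. If it follows a relative instead, try adsorption against that purified protein and validate again. If ezrin cannot be detected, choose cells that express it, and claim no localization for it in these.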